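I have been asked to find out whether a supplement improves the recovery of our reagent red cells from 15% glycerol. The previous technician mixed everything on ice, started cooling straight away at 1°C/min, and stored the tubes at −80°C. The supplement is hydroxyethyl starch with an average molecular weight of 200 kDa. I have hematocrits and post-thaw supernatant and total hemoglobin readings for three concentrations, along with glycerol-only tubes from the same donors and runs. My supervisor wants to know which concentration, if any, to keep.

These readings arise because cells that rupture during freezing and thawing spill hemoglobin into the supernatant. The amount reflects both the formulation and its handling, so I should consider whether the cold, quick setup was a fair test.

It would worry me with a small ice recrystallization inhibitor such as β-PMP-Glc. At 110 mM, that glucoside helps after 5–10 minutes at room temperature, yet cold or skipped incubation leaves integrity 10–20 points below glycerol alone. It may need warmth to enter or interact with the membrane, although that is unproven.

My supplement, however, is a 200 kDa polymer that does its work outside the cells. I have no uptake to wait for, and glycerol alone is insensitive to this handling difference. There is no reason to repeat the work with a warm incubation series.

I will calculate percent integrity as 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], entering hematocrit as a fraction. Then I will subtract each donor's control and recommend the concentration with the best consistent gain, if there is one.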